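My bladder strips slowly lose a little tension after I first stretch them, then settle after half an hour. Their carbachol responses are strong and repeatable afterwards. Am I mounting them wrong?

No, that sounds like normal stress relaxation. Bladder wall is viscoelastic, so tension peaks when you stretch it and then decays to a plateau, much as it does when the bladder accommodates filling. A baseline that settles in half an hour, followed by strong, repeatable carbachol responses, is what you want from a healthy, securely mounted strip.

Just build the settling into your routine. Stretch in small steps to your usual resting tension, typically about 10 mN for rat, guinea pig or human strips and nearer 5 mN for mouse. Allow 45 to 60 minutes in gassed Krebs at 37 °C, washing every 15 minutes and taking up the slack two or three times early on. Then leave the length alone, because further stretching changes the size of the responses.

Before starting, give two or three challenges with 60 to 80 mM KCl or 1 µM carbachol, washing between them, and proceed once successive responses agree within about 10%. Measure each contraction from the baseline immediately before it, and record strip length and blotted weight at the end so you can compare preparations.

I'd only revisit the mounting if tension dropped in sudden steps or kept falling towards zero, which would suggest a slipping knot or a tear.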